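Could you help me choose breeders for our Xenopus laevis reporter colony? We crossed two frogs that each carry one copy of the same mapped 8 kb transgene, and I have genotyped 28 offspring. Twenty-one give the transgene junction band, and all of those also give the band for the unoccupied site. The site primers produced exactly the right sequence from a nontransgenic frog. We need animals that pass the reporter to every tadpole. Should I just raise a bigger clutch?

Before raising more frogs, sequence the unoccupied-site band from your carriers. About seven should be homozygous, and the chance of none is (2/3)^21, roughly 0.02%.

Your species is allotetraploid. In a nontransgenic frog, the true site can win the competition for primers. In a homozygote, it is too long to amplify, and its counterpart in the other subgenome may supply an identical-looking band. Your control could not reveal that.

Align the L and S copies, then compare your reads with both and with the genomic part of the junction product. Frogs consistently showing the other copy's bases are probable homozygotes. Redesign the primers with more 3' mismatches to that copy, confirm that these frogs lose the band while hemizygous siblings keep it, and save one homozygote's DNA as a control.

If every read matches the target, suspect the insertion. Test both junctions and consider another line. A lethal rearrangement is possible, though this would not prove one.

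Finally, outcross each chosen breeder to a nontransgenic frog and test about 16 unselected tadpoles. All should carry the junction.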